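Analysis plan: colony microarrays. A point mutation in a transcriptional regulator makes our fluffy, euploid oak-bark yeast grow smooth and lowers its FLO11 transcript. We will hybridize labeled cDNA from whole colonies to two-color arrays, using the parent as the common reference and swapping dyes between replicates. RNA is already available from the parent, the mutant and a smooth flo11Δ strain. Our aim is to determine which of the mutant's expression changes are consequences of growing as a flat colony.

Add a smooth control that still expresses FLO11, starting with two independent cis3Δ isolates in the parent. Deleting FLO11 disturbs many genes, including its regulators TEC1 and MGA1, while flattening alone may disturb few. Because our mutant also lowers FLO11, overlap with flo11Δ could greatly exaggerate the role of shape on any platform.

Validate the control first, since it has been characterized in only one background on rich medium. Photograph the colonies and confirm by RT-qPCR that most FLO11 expression remains. Try another structural gene if either check fails.

Regrow all strains together, including two flo11Δ isolates, and obtain normalized log2 ratios against the parent. Take the equally smooth mutant with the smallest response as the best estimate of the shape effect, allowing that it may have side effects.

Among the point mutant's strongest responders, compare magnitudes across strains. Classify similar changes in every smooth strain as candidate shape effects, changes shared only with flo11Δ as consistent with reduced Flo11, and unique changes as other effects of the mutation.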